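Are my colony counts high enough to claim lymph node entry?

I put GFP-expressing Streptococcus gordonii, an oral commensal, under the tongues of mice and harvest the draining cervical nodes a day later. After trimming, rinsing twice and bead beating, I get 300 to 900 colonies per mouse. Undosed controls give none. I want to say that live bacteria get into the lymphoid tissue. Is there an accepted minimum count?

No colony threshold establishes that. Counts up to around a thousand are possible when nearly every bacterium is stuck on the capsule or in attached lymphatics, and your trimming and rinsing probably leave some of them behind. That figure rests on little evidence and may differ for your species. You can find out by counting bacteria by compartment in whole sections.

1. Dose extra mice so that you have some to plate and some to section. For sectioning, stop trimming, since you need to see the surroundings.

2. Use 4% paraformaldehyde for 24 hours and then 30% sucrose for 24 hours, keeping everything at 4°C. Freeze in embedding compound and slice along the long axis at 10 µm, at multiple depths.

3. Let your lowest count set the workload. Expected sightings equal the bacterial number times the fraction imaged, so 300 bacteria and 10% coverage give about 30. Patchy bacteria call for more coverage.

4. Stain B cells for B220, T cells for CD3 and nuclei with DAPI, choosing colors that avoid your reporter. If GFP is hard to pick out, mScarlet may be easier.

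5. Validate the signal against mice given nonfluorescent S. gordonii. Also grow recovered bacteria without antibiotic and see whether they still glow.

6. Scan the whole of every section at about 40×, including the fringe. Score each intact bacterium as surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Spend your effort here, because one attractive picture of a bacterium among T cells says nothing about where the rest are.

7. Show each mouse's four counts and its fraction in lymphoid tissue next to the culture data.

If plates are positive and intact bacteria occupy the B-cell or T-cell zones, your claim is supported for day one, although a glowing cell could still be dead. If you find them only at the periphery, say that they drained to the node and that entry was not demonstrated.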